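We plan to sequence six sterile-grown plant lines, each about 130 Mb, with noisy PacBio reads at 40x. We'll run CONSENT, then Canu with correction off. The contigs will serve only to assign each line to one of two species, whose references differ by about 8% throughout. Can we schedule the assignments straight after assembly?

Microbial contigs would be the usual concern, but sterile growth makes them unlikely. What catches my eye is that one program will receive input prepared by another's rules. Its filters may then reject usable data, probably because of errors that its own preparation would have removed. With CONSENT ahead of Canu, that can mean very short contigs and a third of the genome missing.

For this to mislead you, though, your answer would have to depend on long contigs or on something being absent. You are asking only which reference the recovered sequence resembles more. Even a badly broken assembly leaves tens of megabases in which to see an 8% difference.

Keep your schedule. Assemble as planned, align each line's contigs to both references, and assign it to the closer one.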